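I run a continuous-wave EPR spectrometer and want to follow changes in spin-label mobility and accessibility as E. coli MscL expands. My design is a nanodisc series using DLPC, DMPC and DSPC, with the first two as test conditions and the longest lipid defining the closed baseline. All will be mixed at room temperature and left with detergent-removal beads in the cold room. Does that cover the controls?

Your baseline lipid, DSPC, will be assembled at least 30 °C below its melting point. Under those conditions it favors expanded MscL in discs, while DMPC leaves the channel shut. Ranking samples by bulk thickness could therefore reverse your interpretation.

Keep those temperatures, make DSPC the expansion candidate, and add DOPC in the same scaffold as your closed control. Before interpreting mobility, have DEER distributions measured and compare each with a simulated closed distribution. Check DLPC that way too, since the mechanism is too uncertain to predict its behavior.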